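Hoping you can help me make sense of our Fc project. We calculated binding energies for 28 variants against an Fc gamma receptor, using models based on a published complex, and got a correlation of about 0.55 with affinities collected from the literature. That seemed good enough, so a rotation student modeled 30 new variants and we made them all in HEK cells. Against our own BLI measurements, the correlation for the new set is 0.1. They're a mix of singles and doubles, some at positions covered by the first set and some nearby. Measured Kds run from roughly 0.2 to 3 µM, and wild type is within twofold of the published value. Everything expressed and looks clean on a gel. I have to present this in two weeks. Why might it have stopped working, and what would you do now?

Most likely the method was never as predictive as 0.55 suggested, and the new set is a harder test. Your 15-fold Kd range is only 1.6 kcal/mol, while scoring errors are around 1 kcal/mol. With these sample sizes, the drop itself is only borderline significant.

I would check these in order:

1. Restrict the literature set to the same affinity range, and color it by source. If the correlation collapses, extreme variants or differences between labs were carrying it. Match receptor allotype and, for FcγRIIIa, fucosylation, which can shift affinity tenfold or more.
2. Ask which program built each set, since a score that works on one builder's models may do worse on another's, even with the same template and minimization. Have the student rebuild five to ten original variants. If the scores change, rerun both sets with the original builder and protocol. Confirm that the glycans were retained and both Fc chains mutated, since the receptor contacts them differently.
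3. Separate singles from doubles, and old positions from new. Failure in one group hints at where the model stops being useful.
4. Repeat BLI on six variants spanning the range after size exclusion, since gels miss aggregates that add avidity. If the ranking changes, repurify and remeasure the set.

Present both sets on identical axes with confidence intervals, as a prospective test that yielded 30 new measurements. Unless the checks uncover a fixable error, choose the next variants from your BLI results.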